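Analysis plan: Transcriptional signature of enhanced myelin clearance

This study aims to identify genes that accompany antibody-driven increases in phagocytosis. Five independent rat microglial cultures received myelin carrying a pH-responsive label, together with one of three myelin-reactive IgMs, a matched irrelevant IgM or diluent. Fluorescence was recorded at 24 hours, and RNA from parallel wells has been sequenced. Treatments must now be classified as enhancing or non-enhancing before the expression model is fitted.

Classify a treatment as enhancing only if it raises uptake above diluent. Irrelevant IgM may hold uptake below its basal level. Used as the sole reference, it could mislabel inactive antibodies and yield a gene signature that really describes the response to the control.

Within each culture, background-corrected fluorescence will give three ratios: antibody/diluent, irrelevant IgM/diluent and antibody/irrelevant IgM. Their logarithms will be averaged across cultures, and the means and 95% t intervals will be exponentiated and reported.

An antibody/diluent interval wholly above 1 will define enhancement. Enhancement will be labelled specific when the antibody/irrelevant IgM interval also clears 1. Antibodies that pass only the latter comparison will be recorded as unproven and excluded from the enhancing group. If none enhances uptake, no enhancement signature will be fitted. Expression contrasts will retain both reference groups.

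Because support for suppression comes from a single control product in a single laboratory, its size will be estimated from these cultures. Any departure from diluent will prompt follow-up with another nonbinding IgM.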